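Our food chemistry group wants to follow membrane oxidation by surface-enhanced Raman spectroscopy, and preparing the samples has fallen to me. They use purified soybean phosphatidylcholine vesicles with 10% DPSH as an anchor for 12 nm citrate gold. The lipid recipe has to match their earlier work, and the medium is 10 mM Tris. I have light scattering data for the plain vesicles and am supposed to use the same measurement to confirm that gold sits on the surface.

The anchor itself worries me. Its phosphate should make these membranes negative, so citrate gold would be kept too far away to bond to sulfur. If zeta potential in Tris confirms that, I need positive vesicles before mixing. Adding DOTAP would break the recipe, which leaves temporary acidification.

I will bring the vesicles to 9 mg/mL and add 1 M HCl until their zeta potential crosses into positive values, perhaps around pH 2. The acid goes into the vesicles only, since gold acidified alone clumps within minutes. For each 220 µL of stirring colloid at roughly 1 mM gold atoms, I will add two 50 µL portions, three minutes apart. Two hours of stirring, overnight dialysis against cold Tris and a pH check follow. The gold should remain attached once the acid is gone.

With both starting materials as references, I want one population, polydispersity around 0.2 or lower and a Z-average roughly 15–45 nm larger. Final zeta potential cannot confirm binding here. The evidence for these conditions is narrow, so I will try a small soybean batch first, alongside acid-treated vesicles without gold to check for damage.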